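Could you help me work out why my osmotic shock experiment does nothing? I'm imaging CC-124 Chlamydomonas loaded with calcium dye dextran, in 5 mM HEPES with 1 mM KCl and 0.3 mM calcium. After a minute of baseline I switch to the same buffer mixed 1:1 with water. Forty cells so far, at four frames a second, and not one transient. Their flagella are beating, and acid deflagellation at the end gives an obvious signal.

Your shock is almost certainly too mild. Halving the buffer generally won't trigger spikes, which seem to need a rapid switch to nearly pure water. The acid response shows that the dye works, four frames a second is fast enough, and a walled strain like CC-124 is the right choice.

The quickest fix is to switch to deionised water with 50 µM CaCl₂. To hold calcium and pH constant instead, equilibrate the cells for about an hour in your buffer plus 100 mM sucrose, record the baseline in that, then switch to tenfold-diluted buffer without sucrose, with the pH matched and calcium made back up to 0.3 mM. Record for three to five minutes, use a fresh dish each time, and include a switch to identical buffer to control for flow. Expect a few small spikes in the first minute. For an Oregon Green/Texas Red ratio, count rises over 3% lasting at least two frames, checking your controls for false positives.

If ten to fifteen cells still show nothing, check the exchange by perfusing a little fluorescein. It should arrive within a few seconds, as a slow change gives the cells time to compensate. If it lags, reduce the chamber volume or move the inlet closer. If exchange is fast, try starting from 150 to 200 mM sucrose, and keep the acid pulse at the end to confirm that each silent cell could have reported a signal.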